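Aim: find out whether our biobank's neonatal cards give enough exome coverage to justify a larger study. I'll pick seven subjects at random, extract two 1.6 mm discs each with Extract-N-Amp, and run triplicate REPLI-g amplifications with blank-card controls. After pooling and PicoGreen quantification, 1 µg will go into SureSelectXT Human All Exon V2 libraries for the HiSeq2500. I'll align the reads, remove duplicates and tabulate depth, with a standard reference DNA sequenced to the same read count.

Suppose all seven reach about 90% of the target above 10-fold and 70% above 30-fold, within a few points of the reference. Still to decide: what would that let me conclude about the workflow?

The main consideration is whether such small punches supply enough template for even amplification. Two 1.6 mm discs have a quarter of the area of two 3.2 mm discs and hold roughly 1.5 µL of blood. For a newborn, that is roughly 15,000 to 30,000 nucleated cells, or 100 to 200 ng of DNA before losses. Even modest recovery should leave on the order of hundreds of genome copies per reaction, whereas severe random dropout arises at tens or fewer. Pooling three reactions smooths the variation further.

More decisively, the proposed measurement tests this concern directly. Inadequate or badly degraded template would concentrate reads in some regions and leave others thin, lowering the fraction above 10-fold and 30-fold relative to the reference at equal read count. A deficit of only a few points in all seven subjects means that any such penalty is small. Clean blanks would also argue against appreciable background from the cards or reagents.

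Depth does not itself establish genotype accuracy, because duplicate removal cannot recognise copies made before shearing, and a well-covered site could still have unbalanced alleles. The estimated template input makes widespread imbalance unlikely, however, and the stated aim concerns coverage.

The result would support the conclusion that two 1.6 mm discs, processed by this workflow, give exome coverage close to that of standard DNA at the same sequencing effort, and that a larger study is justified on coverage grounds. Since the reference performs similarly, most of the uncovered target reflects capture and sequencing depth, and there is no evident need for larger punches. The conclusion applies to the V2 target and to cards of comparable age and storage. The larger study can plan on about 90% of the target above 10-fold and 70% above 30-fold at this read count.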